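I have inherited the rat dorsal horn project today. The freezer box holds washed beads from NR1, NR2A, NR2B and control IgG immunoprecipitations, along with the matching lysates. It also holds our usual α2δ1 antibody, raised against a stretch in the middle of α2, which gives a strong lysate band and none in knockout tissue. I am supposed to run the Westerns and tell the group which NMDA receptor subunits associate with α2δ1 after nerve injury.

Our only probe binds the middle of a heavily glycosylated chain. Each subunit might carry a differently modified pool of α2δ1, and this antibody could miss some, making a shared association look NR2A-specific. Neither the lysate band nor the knockout shows that it recognizes the bound pools.

I will order an α2 N-terminal antibody as my main probe and a δ1 antibody for confirmation. Each reduced eluate gets divided among three blots, one per antibody, all with input and IgG lanes. Gradient gels and 0.2 µm PVDF should retain both α2, at 140–150 kDa, and the small δ1 chain.

A subunit counts as associated if both new probes reproducibly exceed IgG, whatever our usual antibody shows. A negative requires three blank probes and good bait capture.

I will also divide the unsaturated internal signal by the N-terminal signal for each precipitate. Ratios that still differ after reloading to equal N-terminal signal would suggest unequal recognition. Sugar masking is unproven, so I would only invoke it if PNGase F restored a missing band and a mock digest did not.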